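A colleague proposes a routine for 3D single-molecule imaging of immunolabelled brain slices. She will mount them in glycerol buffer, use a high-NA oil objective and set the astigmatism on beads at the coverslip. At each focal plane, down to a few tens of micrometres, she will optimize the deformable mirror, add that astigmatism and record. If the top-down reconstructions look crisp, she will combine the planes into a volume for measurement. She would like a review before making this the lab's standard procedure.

A volume accepted on those terms could have crisp lateral detail and wrong heights. With an oil objective tens of micrometres into glycerol-mounted brain, a fixed amount of astigmatism stops encoding z properly. This happens even with the mirror optimized and the sample's index close to the oil's. Spots become less elliptical, and adjacent focal planes cannot be joined.

She may ask why correction doesn't prevent it. The likely explanation is higher-order spherical aberration that survives the correction, though other residual aberrations, scattering or background may play a part. She does not need to identify the cause before changing the routine, because the remedy is the same: the astigmatism must increase with depth.

A separate calibration for each plane would not be enough. The error in z is roughly the uncertainty in the x–y width difference divided by how steeply that difference changes with z. Recalibration can remove a systematic error, but steepening the response requires a change during acquisition.

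I recommend the following revision.

1. Measure width difference against z near the coverslip, and keep that curve as the reference.
2. Simulate the point spread function at every intended depth, using her own optics and mounting medium. As a first attempt, she could model the index mismatch and remove only the modes her mirror corrects, adjusting the model so that it matches the measured reference.
3. For each depth, find the astigmatism amplitude at which the simulated curve stays the same as the reference. This is the essential change.
4. Continue to optimize the mirror in the tissue, which benefits detection and lateral resolution, and add the calculated amplitude to that correction.
5. Assign z from the spot widths and stitch the planes, without treating a crisp top view as evidence about z.

The lab should adopt the routine with these depth-specific amplitudes in place of the single setting.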